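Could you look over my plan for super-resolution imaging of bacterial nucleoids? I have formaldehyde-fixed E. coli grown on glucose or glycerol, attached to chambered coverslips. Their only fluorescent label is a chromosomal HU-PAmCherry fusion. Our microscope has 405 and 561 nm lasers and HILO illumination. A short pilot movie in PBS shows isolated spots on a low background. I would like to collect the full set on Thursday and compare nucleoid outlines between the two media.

Your plan is sound, and you can keep the PBS.

Plain buffer does cost photons when fixed bacteria are imaged with transiently binding Hoechst conjugates of JF503, JF549 or JF646. Those probes are brighter in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0, even though they need no help to blink. Your only label, however, is PAmCherry. There is no rhodamine–Hoechst probe to brighten, and a reducing buffer could impair the protein. Proceed with ordinary PALM.

1. Wash the cells, add fiducial beads for drift correction and cover them with fresh PBS. Keep the chambers away from stray light.
2. Choose a field in transmitted light and save an image of the cell outlines.
3. Illuminate briefly at 561 nm to bleach background fluorescence and any molecules that are already active.
4. Record in HILO at 561 nm, starting with your pilot exposure. Add weak 405 nm light, keeping activation sparse enough that spots do not overlap within a cell.
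5. Raise the 405 nm intensity gradually as the pool of unactivated protein shrinks. Stop when few new molecules appear.
6. Fit the spots, correct drift and estimate precision from nearest neighbours in adjacent frames. Then merge consecutive localisations from the same molecule.
7. Image cells without the fusion at the same settings to see how many false localisations to expect.
8. Render and outline the nucleoids using identical rules for both media, and repeat with independent cultures.

Before interpreting a difference in outline, check that the two groups have comparable precision and enough localisations to define their edges. Sparse sampling can make a nucleoid look smaller or more ragged. Describe the result as the distribution of HU, since that is what your label reports.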